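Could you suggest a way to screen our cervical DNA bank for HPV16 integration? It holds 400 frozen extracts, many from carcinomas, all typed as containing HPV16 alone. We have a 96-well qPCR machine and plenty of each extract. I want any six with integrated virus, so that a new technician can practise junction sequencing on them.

Mixed genotypes would be the usual concern, but your typing excludes them.

A cheap screen recognises only some versions of its target, and reports the rest as absent. Counting RNA–DNA hybrids by enzyme digestion has this flaw, since some survive, probably protected by a very stable fold. Likewise, a short E2 amplicon overlooks viral breaks that spare it, which is why classifying every specimen takes 1–2 kb tiles from E1 through L1.

That blindness does harm only when you rely on the negatives. You will probably pass over some integrants, but any six will do, and E2 positives are seldom false.

Use an ordinary E2 amplicon of about 100 bases and an E6/E7 reference, each with a standard curve. Start with the carcinomas, rank them by E2 to E6/E7 ratio, and hand over the six lowest, preferably all below 0.1.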